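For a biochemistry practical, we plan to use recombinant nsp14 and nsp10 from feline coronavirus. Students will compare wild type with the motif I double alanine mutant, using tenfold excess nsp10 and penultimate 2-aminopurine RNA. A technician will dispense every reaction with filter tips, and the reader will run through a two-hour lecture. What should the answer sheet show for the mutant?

RNase from inexperienced hands is unlikely to trouble you, as the students won't be pipetting. I would hesitate instead over predicting a complete loss of function from a substitution. Severely slowed enzymes can look dead over a few minutes and plainly active over a few hours. Your lecture provides that longer window, so an answer sheet showing a horizontal line might have students writing off a real reaction as an error.

There is no dependable curve to borrow. The corresponding SARS-CoV-2 mutant, D90A/E92A, can pause and then brighten slowly with nsp10, a penultimate reporter needing two excisions. A related coronavirus mutant can retain activity too. Yet other labs obtain flat FRET traces and uncut RNA on gels, for reasons still unknown. Your protein could go either way.

Rehearse the full two hours with the batches that the class will use. Include an enzyme-free blank, each separately purified subunit by itself, and both nsp14–nsp10 mixtures at the same concentrations. If the mutant or nsp10 alone rises about as much as their mixture, suspect contamination. If only the mixture rises, residual catalysis is plausible, as is wild-type carryover. Check for cleavage on a gel, then print the measured trace, labelled as activity detected or not detected under those conditions.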